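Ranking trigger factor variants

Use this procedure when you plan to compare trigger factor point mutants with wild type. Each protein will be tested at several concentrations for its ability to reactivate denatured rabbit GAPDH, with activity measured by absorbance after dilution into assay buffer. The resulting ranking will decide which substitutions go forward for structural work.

The usual approach is to rank variants by initial rate, but this mixes up how much enzyme is recovered with how soon it becomes active. Wild-type trigger factor holds largely folded GAPDH monomers and competes with tetramer assembly, causing a lag that increases with concentration. A mutant that merely shortened the lag could look like a better chaperone.

1. Run a pilot at the top concentration of each protein, because mutants need not share the wild type's timing. Try 30–60 minutes and continue while the slope rises. This interval is a suggestion that still needs testing, and long assays risk running down substrate and building up product.

2. Record the full series for the time the pilots require. Include an equal amount of native GAPDH so that all variants share a reference.

3. Inspect each trace and fit its steepest sustained straight section, after any upward bend. This captures activity that appears late. Use the initial rate when a trace is linear throughout.

4. Calculate percentage yield as 100 × fitted slope / native slope. Note the lag separately, so that differences in timing remain visible.

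5. For each variant, divide a low-concentration reaction that still lags between two assays. Add that variant to one until it matches the highest carryover in the series, and follow both to steady slopes. This matters because yields can still decrease at high trigger factor, and chaperone in the cuvette may contribute.

6. Repeat the paired assays with native GAPDH, because a changed slope there identifies a direct effect on enzyme activity.

7. Rank according to the paired results. Where extra chaperone reduces the final slope, match carryover across assays or mark the yield as a lower bound. Where it has no effect, seek the cause of any decrease in the refolding reaction. Where it extends the lag alone, rank the variant by its steepest-section yield and call that value recoverable activity.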